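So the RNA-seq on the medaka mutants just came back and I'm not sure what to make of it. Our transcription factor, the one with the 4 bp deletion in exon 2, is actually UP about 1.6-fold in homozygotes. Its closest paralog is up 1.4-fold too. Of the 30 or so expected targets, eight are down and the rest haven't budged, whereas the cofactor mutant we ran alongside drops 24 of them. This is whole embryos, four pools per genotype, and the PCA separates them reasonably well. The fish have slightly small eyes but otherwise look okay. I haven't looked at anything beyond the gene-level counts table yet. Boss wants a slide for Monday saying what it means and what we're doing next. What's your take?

I suspect your allele retains some function. A frameshift often lowers its transcript through nonsense-mediated decay, so yours may be escaping through a downstream start codon or altered splicing. The rise could reflect lost negative autoregulation, though, so it doesn't prove there's working protein.

Paralog compensation comes second, since 1.4-fold is modest. The cofactor may also have other partners, and whole embryos can dilute tissue-specific changes. Small eyes alone could lower eye-expressed targets, so check your eight against general eye markers.

Before Monday, open the alignments in IGV. Confirm the deletion in every mutant pool, and look for exon 2 skipping, cryptic splice sites or alternative first exons. Then look for an in-frame ATG that would preserve the DNA-binding domain. A western beside wild type with a C-terminal antibody, if you have one, would test for shortened protein, though it would miss N-terminal fragments.

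Title the slide "Mutant partially reproduces cofactor loss; allele may not be null." Show the 30 targets as a heatmap across both mutants, noting how many of the eight overlap with the 24.

The next step is deleting the DNA-binding domain or whole locus with two guides. F0 crispants, made in your mutant background, would give a preview within weeks. Verify loss of the protein in the stable line, then compare it with the current allele, the cofactor mutant and wild type together. A stronger phenotype would indicate residual function in the current allele, and matching the cofactor would close the gap without the paralog. If it stays milder, knock out the paralog in that null, since worsening a partial allele can't distinguish a shared pathway from a parallel one.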